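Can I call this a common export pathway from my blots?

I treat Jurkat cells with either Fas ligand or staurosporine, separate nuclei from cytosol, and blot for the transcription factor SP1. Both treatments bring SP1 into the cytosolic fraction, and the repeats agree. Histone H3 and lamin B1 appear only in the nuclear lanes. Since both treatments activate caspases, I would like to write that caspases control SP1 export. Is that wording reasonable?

Best answer: Not yet. Dying nuclei can lose soluble proteins while keeping histones and lamins. Reprobe both treatments' fractions for a similarly sized nuclear relative, such as full-length SP3, checking that the bands are uncleaved. For each protein, calculate cytosolic/(cytosolic + nuclear) signal from equal cell equivalents, and compare it with untreated repeats. If SP1 alone shifts, release is selective relative to SP3. If both shift, it isn't specific to SP1. Decide separately for Fas ligand and staurosporine, because one could act selectively while the other releases proteins indiscriminately.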